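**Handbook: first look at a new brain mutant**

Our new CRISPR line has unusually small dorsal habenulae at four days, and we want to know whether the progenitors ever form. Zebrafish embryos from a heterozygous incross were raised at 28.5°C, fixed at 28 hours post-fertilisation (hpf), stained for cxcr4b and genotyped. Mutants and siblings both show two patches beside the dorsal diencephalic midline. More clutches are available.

At 28 hpf, paired cxcr4b patches here are mainly pineal projection neurons, which can persist when habenular progenitors are missing. Habenular signal is normally absent or confined to a few left-sided cells, so record progenitor formation as undetermined.

1. **Repeat cxcr4b at about 36 hpf.** Habenular expression is then robust. Our timings rest on small samples, so check that essentially all stage-matched siblings are positive.
2. **Take dorsal confocal sections with fluorescent cxcr4b, HuC/D and a nuclear stain.** Outline the pineal by anatomy, because HuC/D labels both structures. Score each flanking habenula separately.
3. **Stain brn3a at 48 hpf, excluding the tectum.** Losing both habenular markers supports an early defect, while reduced brn3a after normal cxcr4b suggests a later one.
4. **Check retinal cxcr4b, tectal brn3a and pineal HuC/D.** Their persistence argues against failed staining or generally failed neurogenesis.
5. **If signal is reduced, examine the nuclei.** They distinguish a smaller territory from dimmer cells.

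Separating failed specification from delay or cell death takes further stages and assays.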